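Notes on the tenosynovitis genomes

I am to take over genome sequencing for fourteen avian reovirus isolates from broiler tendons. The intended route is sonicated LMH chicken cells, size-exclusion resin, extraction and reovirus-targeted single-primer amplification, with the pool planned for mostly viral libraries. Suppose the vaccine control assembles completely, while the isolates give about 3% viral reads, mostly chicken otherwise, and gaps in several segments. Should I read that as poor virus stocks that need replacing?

These reads come from whatever nucleic acid is left after the cells are broken and the lysate is treated. Host material survives the resin, probably because it is too large to enter the beads, and competes with virus despite amplification. So 3% would not, by itself, tell me that the stocks are bad.

The control would show that my reagents work. It would not predict field yield, since an adapted strain can give much more, although the evidence for that rests on S1133 alone.

I would return to the extracted RNA and deplete host rRNA before making cDNA, using chicken ribosomal and mitochondrial probes, RNase H, DNase I and a 2.2X bead cleanup. I cannot credit all the gain to rRNA removal, so every step stays. In these lysates, that usually brings the viral share above half.

Some isolates may still disappoint if they were never plaque-purified. I will keep the stocks, pilot a few depleted isolates at a trial mean depth of 200×, and size the pool once I have checked for 30× coverage and complete assembly of all ten segments.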